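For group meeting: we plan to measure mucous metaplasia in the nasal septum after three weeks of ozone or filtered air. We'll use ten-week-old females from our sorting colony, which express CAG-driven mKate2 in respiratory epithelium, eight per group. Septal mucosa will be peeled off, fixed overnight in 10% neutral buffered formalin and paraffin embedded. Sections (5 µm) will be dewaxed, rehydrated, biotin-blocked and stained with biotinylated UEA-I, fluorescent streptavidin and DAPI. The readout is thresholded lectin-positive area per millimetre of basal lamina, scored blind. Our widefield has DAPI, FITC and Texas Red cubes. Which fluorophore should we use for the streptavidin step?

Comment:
With DAPI taking one cube, our choice is between green and red. Ordinarily we would lean towards red, because formalin-fixed tissue has more autofluorescence in the FITC channel, particularly from red cells and connective tissue. Here, however, we are measuring densely packed mucin with an amplified biotin and streptavidin stain. That should stand well above background, and most of the troublesome structures lie beneath the basal lamina, outside the epithelium we score.

Endogenous biotin could add false signal, but we already block it, and it would affect either colour equally. Bleaching could shift a thresholded area during imaging, although that is mainly an objection to fluorescein itself, and a modern green dye is stable enough for routine widefield exposures.

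What does separate the channels is the colony. These mice express mKate2 in the very epithelium we are measuring, and its excitation near 590 nm and emission near 630 nm sit squarely within a Texas Red cube. It is easy to assume that paraffin processing destroys fluorescent proteins, but the loss can be incomplete. The chromophore is sheltered inside a sturdy barrel, CAG drives strong expression, and our peeled mucosa sees neither acid decalcification nor heated antigen retrieval, either of which might have finished it off. Residual red fluorescence is therefore a real risk. It would be counted as lectin-positive area, and if ozone thickens the epithelium, the false area per millimetre would rise with treatment and mimic metaplasia. Blind scoring would not remove that bias.

We will use streptavidin conjugated to Alexa Fluor 488 and image it through the FITC cube. Our one precaution is a section without lectin from each exposure group, so that we can set a common threshold above the green background. We do not know how much mKate2 will survive embedding, but we are fairly sure green is the safer channel, and choosing it costs us nothing extra.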